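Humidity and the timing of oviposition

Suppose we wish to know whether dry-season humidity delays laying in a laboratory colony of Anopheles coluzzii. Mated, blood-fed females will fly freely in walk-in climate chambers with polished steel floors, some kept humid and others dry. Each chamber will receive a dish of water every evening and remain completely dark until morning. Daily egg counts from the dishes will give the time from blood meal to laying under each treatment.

A hasty analysis would read an empty dish as a night without laying, and could report a delay when the eggs had simply gone elsewhere. Laboratory Anopheles gambiae in large cages with reflective aluminium floors often leave eggs on the floor when their dish is unlit overnight. The same need not hold for An. coluzzii on steel, but the resemblance is close enough to justify a check before the main experiment.

Begin by measuring the loss. Clean the chamber floors, offer gravid females the usual unlit dish for a couple of nights, and inspect the floors each morning. Do this at both humidities, since a loss that differed between treatments would distort the very comparison being made. If few eggs turn up on the floors, the original design can stand.

If there are more than a few, direct a dim lamp at the dish and leave it on from lights-off until morning. As a provisional setting, use just enough light to make the dish stand out. Eggs can be collected routinely from a lit dish, though its advantage over a dark one could be large or slight, and has to be judged in these chambers.

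To judge it, alternate lit and unlit nights. Keep the dish in the same position and clean the floor before each night, so that every egg can be assigned to its date. Count eggs in both places and calculate:

Share in dish = dish eggs ÷ (dish eggs + floor eggs).

Compare this share between lit and unlit nights at each humidity. Raw dish counts would not serve, as the number of females ready to lay changes from day to day.

Where floor laying persists, include those eggs when dating oviposition. If eggs are reaching the floor and the lamp raises the share in the dish, run the experiment with identical lamps in every chamber, humid and dry, on every collection night.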